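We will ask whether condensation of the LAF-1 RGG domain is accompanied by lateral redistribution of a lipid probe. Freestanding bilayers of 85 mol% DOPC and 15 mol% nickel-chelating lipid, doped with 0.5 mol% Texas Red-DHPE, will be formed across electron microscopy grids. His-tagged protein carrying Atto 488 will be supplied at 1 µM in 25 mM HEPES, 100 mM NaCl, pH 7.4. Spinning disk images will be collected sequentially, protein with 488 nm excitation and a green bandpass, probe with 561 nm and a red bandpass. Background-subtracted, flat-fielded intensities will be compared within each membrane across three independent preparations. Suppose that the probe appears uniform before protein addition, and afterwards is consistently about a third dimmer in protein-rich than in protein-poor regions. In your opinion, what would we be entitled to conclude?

The question is whether a dimmer region holds less probe or the same amount shining less brightly. I would first consider interaction between the dyes, since Atto 488 can transfer energy to Texas Red and is concentrated exactly where you see the change. That transfer dims the donor, however, and you read the acceptor by direct excitation at 561 nm, where Atto 488 barely absorbs. Reverse transfer is energetically unfavourable, and any bleed-through would brighten the protein-rich regions. Spectral coupling therefore cannot reasonably explain a loss of a third.

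Local quenching, by the protein's tyrosines or by nickel lipids gathered beneath it, at least has the right sign. Tyrosine needs near contact and quenches Texas Red poorly. Nickel is more credible, but it also acts at short range and is already abundant throughout the membrane, so only its local excess matters. As a rough estimate, it would need to approach double the surrounding density to account for the whole effect. It could contribute, but exclusion of a bulky headgroup dye from a crowded protein layer is the likelier main cause.

You would be entitled to conclude that condensation is accompanied by lateral redistribution of Texas Red-DHPE, with depletion from protein-rich regions. Report the signal as about a third lower, treating that as an approximate concentration difference averaged over both leaflets. Matching fluorescence lifetimes in the two regions would strengthen the numerical claim. The result does not establish that the lipids themselves phase separate, or that unlabelled lipids redistribute as the probe does.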